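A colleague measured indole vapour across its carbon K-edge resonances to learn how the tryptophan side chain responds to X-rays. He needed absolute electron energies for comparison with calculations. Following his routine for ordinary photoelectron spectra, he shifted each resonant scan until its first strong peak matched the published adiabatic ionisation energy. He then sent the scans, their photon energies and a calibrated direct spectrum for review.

Review: Please reconsider the reference. Nuclear motion in the core-excited state can bury the origin, so your first strong peak may be vibrationally excited, inflating kinetic energies by a tenth of an eV or more. Compare each isolated valence band with its direct counterpart at matched resolution, at every photon energy. Use the one whose envelope changes least, even if it is broader or less precisely known. Give its prominent peak the binding energy of that same feature in the direct spectrum, then add Δ = (hν − BE_peak) − KE_peak to each scan's axis.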